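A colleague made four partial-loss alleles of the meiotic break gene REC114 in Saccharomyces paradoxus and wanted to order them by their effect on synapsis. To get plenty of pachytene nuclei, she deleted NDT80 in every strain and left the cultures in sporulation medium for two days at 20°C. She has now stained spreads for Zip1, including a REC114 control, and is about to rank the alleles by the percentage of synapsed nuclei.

These slides may give the wrong order. Prolonged arrest can lift some break-poor mutants from scarce synapsis to synapsis in most nuclei while hardly helping others, so neither equal treatment nor her control protects her. That behavior is known for S. cerevisiae spo11 alleles and needs checking here.

She should repeat the comparison with NDT80 intact at one temperature, harvesting each strain at the prophase peak found in a pilot. She should co-stain for Red1, score at least 100 Red1-positive nuclei, and rank by the fraction with two or more Zip1 lines.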